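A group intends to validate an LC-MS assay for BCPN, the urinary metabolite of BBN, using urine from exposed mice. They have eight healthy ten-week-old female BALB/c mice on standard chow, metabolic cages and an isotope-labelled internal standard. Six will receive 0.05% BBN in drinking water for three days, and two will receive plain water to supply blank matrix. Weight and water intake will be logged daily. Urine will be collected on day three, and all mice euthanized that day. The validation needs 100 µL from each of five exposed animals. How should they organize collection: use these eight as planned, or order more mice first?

An adult female mouse passes very roughly 0.5 to 1.5 mL of urine a day, against a requirement of 0.1 mL. Even if a low producer loses half its output to evaporation and the funnel walls, a full day's collection leaves about 250 µL. Only five of the six exposed animals need to deliver, so one failed collection is already covered.

Will there be enough BCPN in it? At 0.05%, the water contains about 0.5 mg of BBN per mL, and a mouse drinking 3 to 4 mL takes in 1.5 to 2 mg daily. BCPN is a major urinary metabolite and forms within hours. If just one percent of that dose reached a millilitre of urine, the concentration would be around 20 µg/mL, far above ordinary LC-MS detection limits. The samples will probably need dilution, and a moderate fall in drinking would not change that.

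Could the blank matrix be limiting instead? Two controls should together provide something like a millilitre or more. With only a few microlitres of urine needed per diluted preparation, that supports many calibrators and quality controls. Two donors give a narrow view of variation between urines, but dilution reduces ion suppression and the labelled standard corrects for most of what remains.

Is attrition likely to remove two exposed animals? BBN produces bladder tumours over months, whereas these healthy young adults receive a customary concentration for three days. Serious illness in that interval is unlikely, and the daily weights and water records would already reveal poor drinking. Since every animal is euthanized on the collection day, there is no later time point for which reserves must be held.

Two collections could still fail by accident, but that small risk does not justify delaying the work and exposing more animals to a carcinogen. They should use these eight as planned, collecting individually in the metabolic cages over day three.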